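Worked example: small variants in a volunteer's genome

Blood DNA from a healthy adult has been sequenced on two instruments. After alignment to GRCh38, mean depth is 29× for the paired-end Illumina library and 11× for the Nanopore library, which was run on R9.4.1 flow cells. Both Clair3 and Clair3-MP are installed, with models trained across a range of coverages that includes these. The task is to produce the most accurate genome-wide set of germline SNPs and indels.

Most analysts would supply both libraries, trusting the trained model to discount poor evidence. However, shallow Nanopore reads obscure sound Illumina calls, especially indels in repeats, and can leave about three times as many errors. Run Clair3 on the Illumina library alone. Reserve joint calling for Illumina depths under roughly 15×, or for SNPs and duplicated regions once Nanopore reaches about 30×. Because findings vary between groups, verify this on a held-out truth genome at matching depths, comparing 1 − F1 for single-platform and joint calls, separately for SNPs and indels.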